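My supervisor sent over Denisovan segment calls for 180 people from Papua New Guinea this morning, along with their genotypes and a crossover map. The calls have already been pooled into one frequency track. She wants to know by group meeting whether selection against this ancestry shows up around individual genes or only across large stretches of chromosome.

First I need rival maps, from other callers and posterior thresholds. I'll grid them identically, take maximal overlap Haar wavelet coefficients, and correlate map against map at every scale before bringing in recombination. Pooling people won't fix shared omissions: such old, uncommon ancestry may barely replicate at gene-sized scales, becoming dependable only past several megabases. That expectation comes from Neanderthal ancestry, so I must check it here.

If the fine-scale correlation with recombination turns negative, especially under only some settings, I'll suspect that longer tracts in low-recombination regions were simply easier to spot. Her question about individual genes may be unanswerable.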